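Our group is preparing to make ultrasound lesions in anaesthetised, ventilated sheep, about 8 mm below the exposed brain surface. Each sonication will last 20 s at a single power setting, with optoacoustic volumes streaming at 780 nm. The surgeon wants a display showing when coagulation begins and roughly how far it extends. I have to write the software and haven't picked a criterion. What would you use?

Start from the fact that the lesion will sit in its own light path. An indicator that depends on delivering something to a site can weaken once the site becomes harder to enter, even as the process you're following advances.

For you, rising temperature brightens the focus, but coagulated brain scatters more strongly, which probably cuts the light reaching its middle. The focus can fade mid-sonication while its neighbours hold steady. A display keyed to brightness would then invite the surgeon to keep heating tissue that is already dead.

I would have the software detect where the rise gives way to a fall. Collect 10 s of baseline, convert voxels to percentage change, and reject those that drop as soon as heating starts, which are probably artifacts. Pool the rest into shells about 0.5 mm thick, shaped like the focus. Breathing and pulse may spoil curve fits, so flag a shell when its slope goes below −5% per second with the ultrasound on. Show the innermost shell's turn as probable onset, and the outermost flagged shell as a boundary band, remembering that nearby vessels can distort the shape.

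That slope threshold rests on very little evidence, and other groups have had mixed results with the downturn itself. Before the surgeon relies on it, make sure that unsonicated regions raise no flags, and calibrate it against sections from your first lesions.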